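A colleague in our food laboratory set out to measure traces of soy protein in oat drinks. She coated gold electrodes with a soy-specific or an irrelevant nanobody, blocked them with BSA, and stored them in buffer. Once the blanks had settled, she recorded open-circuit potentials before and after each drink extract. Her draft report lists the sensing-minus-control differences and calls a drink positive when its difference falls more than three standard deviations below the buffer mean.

These calls need one more check, because nothing shows that the control is indifferent to oat protein. Nontarget proteins can raise the potential of a BSA-blocked nanobody surface even when washing removes them. Subtracting that rise gives a negative difference, exactly what the report counts as soy. Settled buffer blanks offer no protection.

She should first replot the two electrodes separately and expose spare controls to soy-free oat extract and the full range of soy standards. If they move beyond blank variation, she should repeat the assay with fresh sensing and control electrodes held overnight at 4 °C in 1× PBS containing 10 nM lysozyme.

That treatment is unproven in food extracts. She must therefore confirm that treated controls stay level, and that treated sensors detect added soy without responding to oat protein alone. The cutoff should then sit three standard deviations below the mean of protein-exposed controls.

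Lysozyme may associate with acidic soy proteins, in which case she should screen other dilute protein blockers. It would also be unsuitable if she extended the assay to egg residues.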